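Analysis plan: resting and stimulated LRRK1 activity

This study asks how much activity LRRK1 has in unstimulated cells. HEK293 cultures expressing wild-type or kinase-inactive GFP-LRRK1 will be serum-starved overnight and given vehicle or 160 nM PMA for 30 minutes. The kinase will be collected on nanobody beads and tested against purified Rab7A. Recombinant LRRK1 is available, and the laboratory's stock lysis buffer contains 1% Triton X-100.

The primary analysis will use cells lysed in 0.3% CHAPS and beads washed without Triton. The stock buffer would yield a normal quantity of weakly active LRRK1, which could be mistaken for a quiet resting enzyme. CHAPS and 1% digitonin both retain activity nearer the recombinant level, and cost favors CHAPS.

Reactions will contain 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate and last 30 minutes at 30 °C. The endpoint will be (phospho-Ser72 Rab7A / total Rab7A) / LRRK1 signal. Kinase-inactive samples will define background, and PMA should give about a sevenfold increase.

Because the detergent effect has had little replication, a pilot will compare matched CHAPS and Triton preparations with recombinant LRRK1. If a well-recovered preparation falls far below that benchmark, we will investigate extraction before reporting low basal activity.

Any supporting blots of cellular phospho-Rab7A will use parallel Triton lysates, which contain roughly twice the Rab7A extracted by either milder detergent. Raw intensities will be compared only within one detergent.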